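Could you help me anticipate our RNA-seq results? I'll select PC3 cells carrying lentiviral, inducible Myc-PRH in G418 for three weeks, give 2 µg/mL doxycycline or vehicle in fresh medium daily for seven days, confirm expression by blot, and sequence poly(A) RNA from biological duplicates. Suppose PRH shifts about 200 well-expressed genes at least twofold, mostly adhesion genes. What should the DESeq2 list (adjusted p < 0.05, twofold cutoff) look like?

A PC3 cell in the induced arm takes up doxycycline quickly, begins making Myc-PRH within hours, and receives fresh inducer before the previous dose has substantially decayed. By day seven it has lived with elevated PRH for several divisions, so its RNA reflects both direct regulation and downstream adjustment. Some G418-resistant cells may induce poorly, but a large silent fraction would be needed to erase strong changes, and nothing here suggests one.

The same cell also experiences doxycycline as an inhibitor of mitochondrial translation, which its vehicle counterpart does not. A week at 2 µg/mL can nudge it towards glycolysis and an ATF4 stress response. To account for a large share of the list, however, the drug would have to push something like a hundred genes past both cutoffs. At this dose, with glucose and amino acids replenished and lactate removed daily, most shifts should fall below twofold. A rough expectation is a handful to a few dozen extra genes. Doxycycline-treated cells lacking the PRH insert would help assign any individual stress or metabolic hit.

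The cell also senses its neighbours. If PRH slows division, the vehicle culture could become more crowded, altering cell-cycle and adhesion transcripts. That would matter if one arm were packed at harvest while the other was still growing, but ordinary subconfluent culture keeps the difference small.

The list should therefore contain roughly 150 to 220 genes, dominated by adhesion genes and largely reflecting PRH. Cell-line duplicates usually have low enough dispersion for DESeq2 to recover nearly all well-expressed genes changing threefold or more, while those close to twofold will fall on either side of the cutoff. HHEX, which encodes PRH, should be strongly increased if the transgene reads map to it, and a small minority of hits may be doxycycline-responsive metabolic or stress genes.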